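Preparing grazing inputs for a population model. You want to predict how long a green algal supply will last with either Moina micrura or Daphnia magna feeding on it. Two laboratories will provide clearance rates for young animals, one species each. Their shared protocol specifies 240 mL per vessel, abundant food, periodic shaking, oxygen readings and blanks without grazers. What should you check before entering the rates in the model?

Ask both laboratories for water depth and internal diameter, and divide the first by the second. At a given volume, a higher ratio lowers swimming speed and clearance in both species, even with matching oxygen and blanks. The model would treat that as a species trait and make the algae last too long for the animal assayed in narrower jars, relative to the other.

If the assays have not started, specify the same vessel, fill depth and mixing at both sites.

If the setups must differ, have one laboratory run them together for each species, with six grazed vessels and six blanks per setup. Match animal size and density, food, light and mixing. Beforehand, work out how large a change in clearance would alter your forecast enough to matter.

If the confidence interval rules out a change that large, accept either setup under those conditions. If it is too wide to tell, add replicates. If the gap matters, measure both species in one setup, enter those rates, and record the vessel dimensions alongside them.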